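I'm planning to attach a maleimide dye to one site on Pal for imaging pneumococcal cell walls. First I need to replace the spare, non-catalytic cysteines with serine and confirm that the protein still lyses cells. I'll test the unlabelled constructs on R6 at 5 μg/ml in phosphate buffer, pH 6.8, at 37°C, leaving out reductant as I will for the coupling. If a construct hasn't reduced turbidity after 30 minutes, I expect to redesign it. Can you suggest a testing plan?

Give each construct three hours before redesigning anything. Without reductant, these Pal mutants stay nearly flat for an hour or more and then lyse the cells rapidly, so your half-hour test would reject usable proteins.

Run wild type and enzyme-free cells alongside them under your stated conditions. The untreated cells will lose some turbidity, and a real effect is a drop well below theirs. Correct for that loss, keeping the raw curves in view, then fit a Boltzmann sigmoid and report lag and maximal rate separately. For a quicker companion assay, include 10 mM dithiothreitol in the lysis reaction, where an hour suffices for these mutants. Keep that mixture apart from the dye coupling.

Is waiting certain to show that your construct is fine? You can count on three hours to capture the delayed lysis of the slow cysteine mutants. Killing close to wild type by then holds for at least one, but isn't assured for yours, so count viable cells against time-matched controls if killing matters. Take forward a construct that clearly lyses, with its lag noted.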